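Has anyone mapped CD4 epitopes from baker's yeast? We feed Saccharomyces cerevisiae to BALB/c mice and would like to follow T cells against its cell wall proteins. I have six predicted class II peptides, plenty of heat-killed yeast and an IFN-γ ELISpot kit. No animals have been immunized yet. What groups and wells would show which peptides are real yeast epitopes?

Prime with the individual peptides and save your killed yeast for recall. Injected yeast offers so many epitopes that cells recognizing any one candidate may stay below detection. Peptide priming makes those cells plentiful enough to test whether presenting cells generate their epitope from yeast.

Use six peptide groups and one adjuvant-only group. Inject 100 µg peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. After 12 days, combine 500,000 CD4 cells from spleen and draining nodes with 300,000 irradiated naive splenocytes per well. Test five conditions: the immunizing peptide at 25 µg/mL, whole killed yeast, medium, an irrelevant peptide and ConA. Read IFN-γ about 46 hours later.

A candidate passes when its medium-subtracted peptide and yeast counts both exceed those from the adjuvant group. Peptide spots alone, however numerous, give no evidence of natural presentation.

I am extrapolating from limited bacterial work in C57BL/6 mice, so titrate the yeast for the widest gap between immunized and control animals. Then compare fed and unfed mice, ideally with tetramers, to establish whether feeding primes those cells.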